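## Normal extraction can hide a lamina defect

In *C. elegans* gonads with GFP-tagged lamin, some partial phosphorylation mutants lose early meiotic lamin to detergent much as wild type does, yet lack the normal fall in the rim-to-interior lamin ratio at meiotic entry. This happens when only Ser32 and Ser403 of lamin are changed to non-phosphorylatable alanine. Likewise, in at least one *plk-2* kinase mutant, most lamin extracts but the fall is much smaller. If you judge lamina loosening by extraction alone, you risk calling such mutants normal. Viability is no safeguard, since the two-site mutant is viable despite abnormally peripheral heterochromatin.

## What the two readouts depend on

Both extractability and the fall in the ratio require the kinase CHK-2 and phosphorylation sites flanking the lamin rod domain. Losing CHK-2 or all eight sites blocks both changes, so extraction alone detects these strong defects.

Remaining phosphorylation likely explains why lamin still extracts in partial mutants. Whether the ratio is simply a more sensitive measure of phosphorylation is unproven, as different sites could control each readout.

## Measure the ratio in unextracted gonads

By default, make the ratio a main readout alongside extraction. Take single confocal planes of mitotic and transition-zone (early meiotic) nuclei in unextracted gonads, subtract background, and divide rim intensity by interior intensity. A lower ratio does not by itself show that lamin moves inward, because loss from the rim alone also lowers it.

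Keep extraction to help grade severity. One workable recipe is to treat dissected gonads with 0.5% Triton X-100 in PBS for 5 min, fix in 2% formaldehyde for 10 min, and image within 24 h. Express the rim signal of early meiotic nuclei as a percentage of that in the mitotic zone. Avoid later nuclei, because even wild-type lamin resists detergent again by mid-pachytene.

In other tissues or species, the ratio's advantage is unproven, so run both assays there too.

## Before calling a mutant normal

If your mutant extracts normally, we suggest imaging about five unextracted gonads each from it and identically tagged wild type. Scoring blind, divide each gonad's mean transition-zone ratio by its mean mitotic ratio. Confirm that wild type shows a fall, then compare genotypes directly with gonads as replicates, adding more if confidence intervals are wide. If the mutant matches wild type, report no detectable effect in these two assays. If its fall is smaller, report a partial defect despite normal extraction.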